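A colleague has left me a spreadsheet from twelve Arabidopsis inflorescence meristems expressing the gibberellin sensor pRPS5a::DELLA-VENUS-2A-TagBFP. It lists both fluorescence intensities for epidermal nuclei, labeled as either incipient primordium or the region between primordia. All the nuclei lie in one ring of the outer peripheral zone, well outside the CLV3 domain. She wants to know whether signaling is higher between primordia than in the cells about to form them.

I should first check where the two groups sit. This backbone causes trouble when a comparison includes the meristem center, where VENUS/TagBFP falls even without a degron and can exaggerate stem-cell signaling. Away from the center, its baseline is nearly even. Both of her groups come from the same outer ring and the same layer, so the central drop enters neither side of the comparison. The ordinary reading applies, and I can use the ratios as they are.

I will calculate VENUS/TagBFP for each nucleus and take the median for each region in each meristem. Dividing the value between primordia by the value in incipient primordia gives me one number per plant. I will report the mean of those twelve numbers with a confidence interval from resampling plants, since nuclei in one apex are not independent.

If the interval falls below one, I will tell her that the sensor indicates higher gibberellin signaling between primordia. A plot joining each plant's two values will do for the figure.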